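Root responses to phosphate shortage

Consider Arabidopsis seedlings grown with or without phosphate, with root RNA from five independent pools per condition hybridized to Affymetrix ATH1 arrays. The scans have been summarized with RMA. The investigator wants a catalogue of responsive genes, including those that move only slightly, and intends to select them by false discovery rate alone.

Check the summarized values for intensity-dependent skew before testing any gene. Plot the difference between log2 group means (M) against their average (A), with a lowess curve. RMA can leave a bend, especially when induction outweighs repression or the reverse. Unchanged genes riding that bend can supply most of the significant calls.

If the cloud departs from M = 0, apply global rank-invariant set normalization:

1. Remove controls, leaving N probe sets.
2. Rank within arrays and discard the (N − 5000)/4 probe sets with the greatest rank variance across arrays. Do this four times, re-ranking each time.
3. Give every probe set a reference r, its mean after trimming 25% from each end.
4. For each array's log2 values x, fit x − r against (x + r)/2 by lowess, with span 0.25. Use only the 5,000 survivors, so that real regulation is preserved.
5. Subtract the interpolated curve from all values, confirm flatter plots, and test.

The correction requires many unchanged genes at all intensities and cannot recover a uniform global shift.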